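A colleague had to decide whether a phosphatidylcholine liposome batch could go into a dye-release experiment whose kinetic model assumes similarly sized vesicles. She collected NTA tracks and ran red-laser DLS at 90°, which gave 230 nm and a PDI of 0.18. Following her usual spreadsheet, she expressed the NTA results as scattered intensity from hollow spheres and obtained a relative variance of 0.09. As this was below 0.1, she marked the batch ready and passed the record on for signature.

The batch should not be approved on that 0.09. The spreadsheet multiplies each bin by d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector. Matching the DLS weighting sounds sensible, but with these optics the factor peaks around 225 nm and drops to zero around 350 nm. It probably acts as a window that hides both small and large vesicles, and it cannot replace particles NTA never detected. Expect a converted relative variance roughly 40% below the PDI, with no general improvement in the means. Her value is therefore quite compatible with a polydisperse batch.

She should redo the assessment as follows.

1. Return to the tracks and estimate the distribution by iterative maximum likelihood from a uniform starting guess. Stop when chi-squared between observed and predicted mean squared displacement histograms changes by less than 1%. Direct sizing of tracks tends to add width. A forced lognormal tends to remove it and is acceptable only with a comparable likelihood.
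2. Normalise the counts as pᵢ = Nᵢ/ΣNᵢ, applying no scattering factor. This is the correction that matters most.
3. Compute m = Σpᵢdᵢ. Against 230 nm, roughly 185–230 nm would be normal. Shortfalls of 25–40% can occur when PDI nears 0.3.
4. Compute RV = Σpᵢ(dᵢ − m)²/m². It can fall on either side of the PDI, usually within 0.05 and occasionally 0.08 away.
5. If the gaps are larger, run monodisperse beads on both instruments and look for aggregates.
6. Record replicate results, labelled as number-weighted NTA and intensity-weighted DLS, and decide from RV and PDI jointly.

These tolerances are rules of thumb with a narrow basis, so she should see whether her other batches follow them. They do not certify the true width. Still, if the PDI repeats and RV lies near it, she should extrude again and remeasure, or allow for a size distribution in the release model.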